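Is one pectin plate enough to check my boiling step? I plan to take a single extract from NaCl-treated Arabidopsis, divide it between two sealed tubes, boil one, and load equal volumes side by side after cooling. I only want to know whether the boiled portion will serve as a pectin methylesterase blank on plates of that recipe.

Yes. A shared plate can mislead when you compare salt-treated and untreated plants and take equal halos to mean that salt did nothing in the wall. Your wells will hold the same extract with the same salt, and irreversible heat damage carries into the assay.

Load the pair, incubate overnight at 37°C and stain. The unboiled portion should give a clear halo, showing that the plate works. If it does and the boiled portion gives none, go ahead and use the boiled material as your blank.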